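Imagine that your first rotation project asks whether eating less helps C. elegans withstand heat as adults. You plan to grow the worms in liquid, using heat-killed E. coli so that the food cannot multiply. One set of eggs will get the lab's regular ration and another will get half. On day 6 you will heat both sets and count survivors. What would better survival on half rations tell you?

It might only tell you that those worms never grew up. Young larvae respond to scarce food by entering dauer, an arrested, stress-resistant stage. With live bacteria, you have to dilute some thirty- or fortyfold to get there, so half sounds gentle. With heat-killed bacteria in liquid, half of a perfectly good ration can be enough. Perhaps heating destroys nutrients, or perhaps the cells clump and sink out of reach.

I can't show you a dilution curve, because this is knowledge from the bench, gained with one E. coli strain, frozen and heated, in peptone-free medium. Don't assume your own preparation has more to spare.

If you want to restrict larvae, you first set up three wells at each ration, with 25 to 50 synchronized eggs apiece. Count adults on days three to five, and identify dauers by their survival in one percent SDS. A ration that yields adults is usable for that batch.

Your question, though, concerns adults. So raise them all on the regular ration, see that they're mature at about 72 hours, wash them, and only then form your full and half groups.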